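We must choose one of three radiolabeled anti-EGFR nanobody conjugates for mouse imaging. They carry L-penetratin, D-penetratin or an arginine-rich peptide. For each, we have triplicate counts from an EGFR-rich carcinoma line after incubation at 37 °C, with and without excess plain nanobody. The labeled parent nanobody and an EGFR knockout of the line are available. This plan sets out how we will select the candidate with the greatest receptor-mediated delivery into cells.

The selection will wait until every conjugate has been tested on the knockout both with and without blocker. Plain nanobody can reduce a peptide conjugate's binding even to cells lacking the target. Ranking by the existing differences could therefore send the stickiest candidate into mice.

1. We will run parental and knockout cells side by side, each blocked and unblocked, matching cell amount, tracer and blocker concentrations, time and temperature. Each conjugate gets all four conditions, because a correction cannot be borrowed from another peptide or stereoisomer.
2. The parent nanobody will receive the same treatment. It should be almost fully blocked on parental cells and barely bind the knockout.
3. A cold acid wash will separate surface from internalized activity. Both will be expressed as percentages of added activity per matched cell amount.
4. For each compartment, we will calculate specific signal = (total − blocked) on parental cells − (total − blocked) on knockout cells. For independent means, its standard error is the square root of the sum of the four squared standard errors. Dividing the estimate by the parental total gives the specific fraction.
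5. We will compare the two blocked values. Agreement supports the correction. A higher parental residual suggests incomplete competition or unequal backgrounds, in which case we will titrate blocker on both lines and mark the estimate as approximate.
6. Candidates will be ranked by corrected internalized activity, with specific fractions alongside. Differences within the uncertainty will count as ties.

Where the knockout shows no drop, ordinary subtraction will suffice. Without usable knockout data, we will call the signal only "blockable" and will not treat it as a minimum for receptor-mediated delivery.

This correction rests on limited evidence and has not been validated. We will confirm that the knockout lacks EGFR and review steps 2 and 5 before committing animals.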